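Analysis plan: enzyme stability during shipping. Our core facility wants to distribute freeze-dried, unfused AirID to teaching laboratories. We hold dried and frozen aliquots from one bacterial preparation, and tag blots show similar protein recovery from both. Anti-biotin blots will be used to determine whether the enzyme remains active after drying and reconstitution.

Bands arise where the ligase attaches biotin to a receptive protein, and unfused AirID, unlike BioID, TurboID or some AirID fusions, acquires none detectably itself. Enzyme-only lanes would therefore make even intact aliquots look dead.

We will incubate equal enzyme amounts with biotin, ATP and a 70 kDa AviTag protein. The endpoint will be signal at 70 kDa minus the no-enzyme control, compared between dried and frozen aliquots. This measures catalysis only. Because sparse evidence leaves trace self-labelling possible, we will record signal near 35 kDa without scoring it.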